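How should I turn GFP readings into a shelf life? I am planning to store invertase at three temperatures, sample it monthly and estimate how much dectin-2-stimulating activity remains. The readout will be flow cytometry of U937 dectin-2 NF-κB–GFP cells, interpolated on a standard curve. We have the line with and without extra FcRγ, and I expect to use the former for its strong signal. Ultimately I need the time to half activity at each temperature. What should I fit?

Settle the cell line first, because every point on your decay curve depends on distinguishing one effective dose from another. In these reporters, additional FcRγ buys a higher maximum and around 50-fold more sensitivity at the cost of high resting GFP and added noise. It removes close to half of the channel capacity, meaning the information fluorescence can convey about dose. Picking for signal strength would commit you to the poorer dose detector for months.

**Choose the line.** Titrate fresh invertase on both versions at ten levels, one being zero, and acquire some 100,000 events per version. Sort the single-cell GFP values into bins and build a dose-by-bin probability table. From it, compute

I = H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p.

Capacity is the maximum of I over the dose probabilities, which the Blahut–Arimoto algorithm will find. Recompute it on random subsets of several sizes N, regress on 1/N and use the intercept as the bias-corrected value. A run with randomly reassigned doses should land near zero bits. Take the version with higher capacity, and expect that to be the one without added FcRγ.

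**Measure remaining activity.** Each month, run a fresh standard curve and unstimulated wells beside replicate wells of the stored samples. Dilute the samples so that they fall on the rising part of the curve. Interpolate, correct for dilution and divide by the starting activity to get the fraction remaining, A/A₀.

**Fit the decay.** Plot ln(A/A₀) against time for each temperature. If the points follow a straight line, fit ln(A/A₀) = −kt and report ln(2)/k as the time to half activity. If they bend, report the time at which A/A₀ crosses 0.5, interpolated between the neighboring samples.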